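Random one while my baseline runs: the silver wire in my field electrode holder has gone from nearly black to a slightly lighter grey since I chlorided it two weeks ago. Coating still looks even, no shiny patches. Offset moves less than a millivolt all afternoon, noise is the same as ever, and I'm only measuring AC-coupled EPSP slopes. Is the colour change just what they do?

Yes, that's normal. Silver chloride coatings range from nearly black to grey, and the shade shifts with use and light exposure. An even coating, less than a millivolt of drift and unchanged noise mean the wire is working well, and AC coupling removes slow drift from your slope measurements anyway.

Carry on recording, and rechloride when you see bare silver or the offset or noise starts to climb. When that day comes, 15 to 30 minutes in household bleach and a good rinse will do.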